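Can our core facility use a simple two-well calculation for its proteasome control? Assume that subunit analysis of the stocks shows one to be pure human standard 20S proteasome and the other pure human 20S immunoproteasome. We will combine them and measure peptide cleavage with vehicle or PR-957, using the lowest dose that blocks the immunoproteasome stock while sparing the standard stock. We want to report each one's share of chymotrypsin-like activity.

Yes. That calculation can mislead when a sample includes the β1–β2–β5i intermediate, which needs extra PR-957 for complete inhibition and can leave activity that gets scored as standard. Your control is made from just standard proteasome and immunoproteasome, so that intermediate is absent, and your dose already distinguishes the two components. A higher dose would gain nothing and could inhibit β5.

Subtract the blank, then divide the treated rate by the vehicle rate to get the standard share. Report one minus that value as the immunoproteasome share, and keep your dose.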